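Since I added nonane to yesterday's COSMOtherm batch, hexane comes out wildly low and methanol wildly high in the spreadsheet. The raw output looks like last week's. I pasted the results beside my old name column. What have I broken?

Most likely you've only broken the match between names and rows. Adding nonane changed the length, and probably the order, of the results, while your old name column stayed put. Hexane and methanol are then showing other compounds' values. In an ionic liquid, a low activity coefficient for hexane and a high one for methanol is just what you'd see if hexane had picked up a polar solute's number and methanol an alkane's.

To confirm it, find hexane by name in yesterday's raw output and look for that exact number in the spreadsheet. If it sits beside another name, that's your answer. You'll probably also find one more result than you have names. The calculation itself is then fine and needs no rerun.

Import the output into a fresh sheet with the names and values together, and pull the numbers into your summary by name, using XLOOKUP or VLOOKUP with its last argument set to FALSE. Use the names exactly as COSMOtherm writes them. Don't just slide the column by one cell, because the whole order may have changed. Treat every pasted row as suspect, since two similar hydrocarbons can trade values and still look plausible, and refresh any selectivities or plots built on them.

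If the names do line up, check whether a formula still points to an old row, or whether the paste landed a column over or put ln gamma where you expect gamma. Only if the raw values really differ from last week's would I compare the two input files. In that case, look for a composition or compound number that now refers to the wrong substance. At infinite dilution, adding another solute should leave the others unchanged.

That also gives you a handy check for future batches. Keep hexane and methanol in every run, with a cell that compares each against its known value at the same conditions, and a bad paste will show up immediately.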